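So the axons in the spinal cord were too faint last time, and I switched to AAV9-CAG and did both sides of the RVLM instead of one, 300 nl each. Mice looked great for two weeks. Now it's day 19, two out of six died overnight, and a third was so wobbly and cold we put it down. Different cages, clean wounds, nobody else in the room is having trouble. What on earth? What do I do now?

The likeliest cause is vector toxicity from too high a dose. AAV in the ventrolateral medulla can cause sudden decline at two to three weeks, even after a good recovery. The mechanism is uncertain, but AAV9-CAG expression gets very high by then, and 300 nl per side reaches both the cells that maintain blood pressure and their respiratory neighbors, with no intact side to compensate. A contaminated prep is less likely, and surgical injury would have shown earlier.

Pause injections and get the vet to see the remaining three today. Provide warmth and wet food, and check weight, temperature and breathing at least twice daily. Given the sudden deaths, I'd perfuse them now, since you may already have usable labeling. Keep the cords and stain the medulla for TH, NeuN and Iba1. Neuron loss and gliosis centered on the expression would support toxicity. Also ask the supplier for the lot's titer and endotoxin results.

Next time, inject one side with about 50 nl, piloting roughly 1 × 10^12 and 3 × 10^11 vg/ml in a few mice for four to six weeks with daily checks, since no safe threshold is established. That usually means diluting the stock at least tenfold in sterile PBS. If there is still damage, change lots or use a synapsin promoter.

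For the faint axons, immunostain the reporter before raising the dose, and consider a membrane-targeted version, which labels long axons better. Try that stain on leftover cord from your first round, because the original vector may be good enough.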